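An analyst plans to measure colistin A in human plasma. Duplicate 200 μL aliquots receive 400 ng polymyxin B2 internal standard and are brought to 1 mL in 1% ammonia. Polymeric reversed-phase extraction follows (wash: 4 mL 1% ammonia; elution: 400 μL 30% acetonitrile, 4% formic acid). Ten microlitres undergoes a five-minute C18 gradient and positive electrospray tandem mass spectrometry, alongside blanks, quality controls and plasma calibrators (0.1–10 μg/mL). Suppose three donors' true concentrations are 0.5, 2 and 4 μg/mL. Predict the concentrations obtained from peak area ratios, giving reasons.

I start with whether analyte and internal standard travel together. In 1% ammonia, the amines of both peptides are largely uncharged, which favours retention on a polymeric sorbent that tolerates high pH. Formic acid protonates them again, so 30% acetonitrile should elute both. The internal standard corresponds to 2 μg/mL of plasma, comfortably within the calibration range.

Could surviving plasma components alter ionisation differently between donors? Suppression common to all plasma is absorbed by the plasma calibrators, and suppression shared by both peptides cancels in the ratio. To matter, an effect would have to be donor-specific and shift colistin relative to polymyxin B2 by more than roughly 15%. They need not coelute exactly, so that is possible. However, the wash removes salts, the mild eluent leaves most phospholipids on the sorbent, and the two peptides are close structural relatives. I would expect a residual effect of only several percent.

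I also consider losses to surfaces, since polymyxins adsorb to glass and plastic. The internal standard goes in before extraction and should be lost in similar proportion, and the calibrators receive identical handling. Even the lowest sample is five times the bottom calibrator, so I see little scope for appreciable bias.

I therefore predict about 0.5, 2 and 4 μg/mL, within roughly 10–15%. The peak area ratios should stand at approximately 1:4:8, and the plasma calibration line should convert them to the true concentrations without important donor-dependent bias.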